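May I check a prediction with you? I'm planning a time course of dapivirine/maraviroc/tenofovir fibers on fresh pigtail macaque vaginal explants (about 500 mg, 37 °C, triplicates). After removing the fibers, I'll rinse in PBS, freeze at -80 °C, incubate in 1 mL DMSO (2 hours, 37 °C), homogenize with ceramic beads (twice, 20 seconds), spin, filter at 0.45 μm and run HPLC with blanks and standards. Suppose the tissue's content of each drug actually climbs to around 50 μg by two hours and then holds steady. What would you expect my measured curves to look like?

The main thing that could pull your curves down is loss during extraction. Ceramic beads offer little surface for 50 μg of drug, though, and DMSO disrupts binding and readily dissolves dapivirine, the stickiest of the three. Tenofovir is less soluble in DMSO, but tens of micrograms per millilitre in a partly aqueous extract is undemanding. All three should tolerate freezing, two hours at 37 °C and brief homogenization.

Living tissue also converts tenofovir to phosphates that the parent peak would miss. Cellular uptake is slow, however, so this should consume very little of such a large load within hours.

The volume deserves a little care. Your explant contributes roughly 0.4 mL of water, so 50 μg gives about 36 μg/mL. Multiplying by only the 1 mL of DMSO would read nearly 30% low, without changing the shape.

Using the total liquid volume, I would expect all three curves to rise over two hours and then plateau at or a little below 50 μg, or about 100 μg per gram of tissue. Small recovery differences may separate the plateaus, but they should track the true time course.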